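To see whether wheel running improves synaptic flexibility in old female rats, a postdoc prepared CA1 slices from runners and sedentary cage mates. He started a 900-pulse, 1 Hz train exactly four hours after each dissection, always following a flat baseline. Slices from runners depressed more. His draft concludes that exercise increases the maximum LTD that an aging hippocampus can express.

He should repeat the comparison with trains starting 5–7 hours after dissection, balanced between groups. At four hours, aged slices are typically still gaining the ability to express LTD, however flat their baselines. Running might merely speed that process, which identical timing cannot rule out. He needs to plot LTD against hours since dissection, extending past seven, and compare capacity where both curves are level. That check matters because the suggested window comes from males. If the groups converge, he should report an early advantage without claiming a higher maximum.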